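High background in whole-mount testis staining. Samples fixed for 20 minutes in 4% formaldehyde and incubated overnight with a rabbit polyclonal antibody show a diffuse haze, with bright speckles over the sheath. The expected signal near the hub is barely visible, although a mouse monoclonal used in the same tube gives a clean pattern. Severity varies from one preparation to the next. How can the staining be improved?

The rabbit primary or its secondary is the likely problem, since the clean mouse signal shows that fixation and permeabilization are broadly adequate. Haze suggests excess or cross-reacting antibody, while speckles suggest aggregates. Start by diluting, preabsorbing and spinning the rabbit antibody.

Preabsorb it at about 1:20 to 1:50 in block overnight at 4°C against fixed tissue lacking the antigen, ideally null mutant tissue, or embryos if they express little of it. Spin both primary and secondary at full speed in a cold microfuge for 10 minutes and use only the supernatant. Test the current final dilution alongside threefold and tenfold further dilutions, splitting one batch of testes and imaging at identical settings.

Include a tube without the rabbit primary. If the background persists, replace the anti-rabbit secondary with a fresh, highly cross-adsorbed one. If unstained testes also glow in that channel, the haze is autofluorescence, and moving to far red should help. A mutant or knockdown sample will show whether the signal near the hub is specific.

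The variation between preparations probably reflects uneven washing or debris. Use about ten pairs per tube, remove fat body and accessory glands, fix within 20 to 30 minutes of dissection, and never let the tissue dry. Block for an hour in PBS with 0.3% Triton X-100 and 5% normal serum from the secondary's host species. After each antibody, wash four times for 20 minutes in 1 ml with rocking. Confocal sections below the sheath will exclude much of the remaining surface signal.

If the background clears but the signal stays weak, try a 10 minute fix in case the epitope is masked, or incubate with dilute primary for two nights at 4°C. If the serum remains dirty, affinity purify it against the antigen, or switch to another antibody or an endogenously tagged line.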